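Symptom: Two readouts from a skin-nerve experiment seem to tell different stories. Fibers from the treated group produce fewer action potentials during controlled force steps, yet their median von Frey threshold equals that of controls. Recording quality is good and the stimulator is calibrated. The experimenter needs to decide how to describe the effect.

Possible cause: Filaments round each threshold up to the next available force, often about double the previous one, so a substantial increase can disappear.

Remedy: Remeasure with a continuous, feedback-controlled ramp, initially 0 to 100 mN over 10 seconds, matching tip and rate between groups. Use the force at the first evoked spike as threshold. Describe the effect as selectively suprathreshold only when the confidence interval for that fiber class excludes an important threshold difference. Slow ramps may not suit rapidly adapting fibers. If you cannot record again, report reduced firing with the threshold effect unresolved.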